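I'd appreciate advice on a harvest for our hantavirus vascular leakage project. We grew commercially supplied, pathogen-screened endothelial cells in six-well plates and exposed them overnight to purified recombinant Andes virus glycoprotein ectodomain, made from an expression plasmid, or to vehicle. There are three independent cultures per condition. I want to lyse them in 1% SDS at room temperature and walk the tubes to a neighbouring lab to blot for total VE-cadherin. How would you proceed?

A hasty review would label these lysates potentially infectious with hantavirus and cost you weeks of needless testing. That worry belongs to infected cells, which can retain live hantavirus after unheated SDS treatment even when the same reagent works on free particles. Your cells received only a purified recombinant protein, which cannot replicate. Go ahead with SDS. You need no outgrowth culture, and changing to NP-40 could leave some of the junction-associated protein you want in the pellet.

1. Inspect and photograph the monolayers before harvest. Substantial detachment would complicate the interpretation of a weaker band.
2. Wash twice with cold PBS containing calcium and magnesium. Do not trypsinize, because that can cleave surface proteins.
3. Add 150 µL of room-temperature 1% SDS buffer with protease inhibitors to each well, and scrape thoroughly. Keep the tubes off ice, where SDS precipitates.
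4. Cap and label them, then carry them next door in a secondary container, following your usual practice for human cell material.
5. Shear the DNA until the extracts pipette easily, and determine protein concentration with a BCA assay using standards in the same buffer.
6. Prepare about 15 µg per lane in loading buffer, with the reduction and heating recommended for your antibody. Run each treated sample beside its matching vehicle sample.
7. Transfer, record a total-protein stain, and probe for VE-cadherin. Choose an exposure without saturated bands.
8. Divide each band's background-corrected intensity by its lane's total-protein signal. Then calculate the treated-to-vehicle ratio for each independent culture, and report all three ratios.

An unchanged total would not exclude movement of VE-cadherin away from junctions, which needs imaging. For the abundance question you have asked, your planned harvest is suitable.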